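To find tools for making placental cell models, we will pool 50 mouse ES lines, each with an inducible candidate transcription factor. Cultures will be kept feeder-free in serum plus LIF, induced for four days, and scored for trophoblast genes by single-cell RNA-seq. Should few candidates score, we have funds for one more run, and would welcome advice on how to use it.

Review: The plan leaves a long unobserved stretch between trigger and readout. Early differences can be erased in such a gap, so a blank endpoint needn't mean that nothing happened. Pharmacologists see this when blocking protein synthesis suppresses a gene's induction at first, yet the transcript later catches up, probably through stress signalling and lost feedback.

Here the difference would be erased by competition. Cells pushed towards trophoblast must share a dish with stem cells in a medium made for stem cells. Your best candidates could be too rare to test by day 4, and extending induction would make that worse.

Use the extra run for a harvest at about 24 hours, and preferably do it first. Potent factors rewrite expression within 12–24 hours even with LIF present, after which their cells divide less and die more. Three days is already long enough to lose strong hits. Score for the beginnings of the trophoblast program, and keep early hits even if they are missing on day 4.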